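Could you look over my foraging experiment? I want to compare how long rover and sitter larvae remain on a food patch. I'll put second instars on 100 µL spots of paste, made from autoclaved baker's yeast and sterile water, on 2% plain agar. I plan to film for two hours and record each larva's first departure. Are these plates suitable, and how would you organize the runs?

Your patches contain only sterile yeast and water, with no bacteria added, and that settles the choice of plate. The agar becomes a concern when you test avoidance of live, stationary-phase Ecc15. Larvae leave yeast containing it on LB or apple agar but stay on plain agar, presumably because the cells need extra nutrients to become repellent. You have no bacterial response to uncover, and a nonnutritive surface suits a foraging assay because it keeps the food confined to the patch.

Pour the plates from one batch and dry them equally. Match the larvae for age and rearing density, rinse off their old food, and place them gently on equal patches. Run both strains together at the same temperature and under even lighting, shuffling their positions beneath the camera.

Define a departure beforehand, for example as the whole body clearing the yeast, and score the films blind to strain. Treat larvae that never leave as censored at two hours, and account for shared plates in the analysis. Go ahead on the 2% plain agar.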